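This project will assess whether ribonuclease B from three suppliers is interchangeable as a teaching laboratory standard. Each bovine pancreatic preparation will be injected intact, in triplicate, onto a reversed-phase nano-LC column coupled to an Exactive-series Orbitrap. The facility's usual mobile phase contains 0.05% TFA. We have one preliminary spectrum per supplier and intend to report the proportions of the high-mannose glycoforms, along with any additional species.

Acquisition will use All Ion Fragmentation at its lowest energy, 10 eV, to keep TFA adducts from being reported as additional species. Collision-cell activation can reduce these to a few percent, whereas raising in-source CID to 100 V may make no difference. Lowering or blending TFA also leaves adducts, so any solvent change will be a full switch to 0.05% difluoroacetic acid, resolution permitting. Both measures together should leave only traces. Transfer to this protein is unproven, so we will toggle the activation, measure peaks at multiples of 113.993 Da above each glycoform, and inspect for new fragments.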